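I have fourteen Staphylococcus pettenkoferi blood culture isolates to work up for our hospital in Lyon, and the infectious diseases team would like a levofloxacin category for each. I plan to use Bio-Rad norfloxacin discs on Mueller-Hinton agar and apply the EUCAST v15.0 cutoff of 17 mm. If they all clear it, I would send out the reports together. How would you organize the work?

Plan on fourteen levofloxacin minimum inhibitory concentrations (MICs) as well as your discs. The screen agrees with the MIC for most isolates of this species, but resistant ones can clear 17 mm comfortably, so a set of passes could include an isolate wrongly offered for treatment.

Confirm each identification by MALDI-TOF. Subculture twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours, then make a 0.5 McFarland suspension in 0.9% NaCl. Set up levofloxacin broth microdilution and the disc plate together, and write down each diameter.

Expect zones of roughly 36 mm. One in the low to mid 20s should make you suspicious, but picking isolates for an MIC by zone size has not been validated, so the large zones get one too. A levofloxacin gradient strip is a workable recheck when a pass conflicts with a resistant MIC.

Send all fourteen reports from the broth results, calling values above 1 mg/L resistant and values above 0.001 up to 1 mg/L susceptible at increased exposure.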